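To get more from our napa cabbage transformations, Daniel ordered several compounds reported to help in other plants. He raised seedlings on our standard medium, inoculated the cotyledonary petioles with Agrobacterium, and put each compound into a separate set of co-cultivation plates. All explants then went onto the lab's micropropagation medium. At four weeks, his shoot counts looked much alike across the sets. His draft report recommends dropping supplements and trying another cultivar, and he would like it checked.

Daniel's counts speak only to co-cultivation, so the recommendation is premature. An additive needs separate tests at germination, co-cultivation and shoot induction before it is rejected.

Tenoxicam shows why. It dampens plant defences, yet supplying it alongside the bacteria or afterwards does not improve regeneration in this crop. Growing the donor seedlings on it can add a third or more to the shoot count. He should sow sterilised seed on 50 µM tenoxicam, withdraw it when he cuts the explants, and compare against seedlings raised with solvent alone. Three replicates of 50 explants would be suitable. That check matters because the effect is not widely confirmed, and more shoots need not mean more independent transformants.

The micropropagation medium may also have held back every set. Infection both suppresses shoot formation and pushes the best NAA concentration upward. He should run inoculated explants on the existing level and several higher ones, with cytokinin unchanged. An uninfected set will show how much he is losing to infection before he blames the cultivar.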